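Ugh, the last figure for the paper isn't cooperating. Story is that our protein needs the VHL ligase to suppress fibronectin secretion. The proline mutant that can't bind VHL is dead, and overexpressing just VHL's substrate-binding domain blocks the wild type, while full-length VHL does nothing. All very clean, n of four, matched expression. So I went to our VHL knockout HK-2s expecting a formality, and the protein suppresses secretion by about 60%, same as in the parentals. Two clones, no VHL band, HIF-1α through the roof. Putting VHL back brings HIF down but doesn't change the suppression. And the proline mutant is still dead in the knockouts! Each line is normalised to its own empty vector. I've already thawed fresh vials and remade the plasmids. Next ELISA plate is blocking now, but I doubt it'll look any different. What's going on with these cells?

Probably nothing is wrong with the cells: they're telling you that your protein doesn't need VHL to suppress secretion in this line. Two clones, high HIF and an add-back that corrects HIF without changing suppression make a convincing result, especially with wild type still outperforming the mutant in the knockouts, so I'd stop remaking things.

Your earlier data show that the proline site matters, but not that VHL acts there, because both tests disable the same site. My bet is that another partner uses that surface. The mutation would disrupt its binding, and excess VHL domain would cover the site. That also fits the mutant staying dead without VHL. Full-length VHL doing nothing doesn't rule this out, since it might let go while the fragment stays bound. Alternatively, the mutant may simply misfold.

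Evidence for this kind of site sharing is mixed, so check it for your protein. The quickest test is to express the binding domain with your wild type in the knockouts. If it still blocks, it can't be acting by competing with endogenous VHL. Include a domain with a mutated hydroxyproline pocket, which shouldn't block. Compare raw fibronectin values too, since VHL loss affects fibronectin handling and normalisation hides baseline shifts.

Adaptation in the clones is less likely, and acute VHL knockdown in parentals could reveal it, though surviving suppression could reflect leftover VHL. If your original line wasn't HK-2, repeat the knockout and add-back there with wild type and mutant, since dependence may differ between lines.

To find the partner, compare wild-type and mutant pulldowns from the knockouts by mass spectrometry. For this paper, I'd include the knockout and say that suppression requires the proline but is independent of VHL in HK-2 cells.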